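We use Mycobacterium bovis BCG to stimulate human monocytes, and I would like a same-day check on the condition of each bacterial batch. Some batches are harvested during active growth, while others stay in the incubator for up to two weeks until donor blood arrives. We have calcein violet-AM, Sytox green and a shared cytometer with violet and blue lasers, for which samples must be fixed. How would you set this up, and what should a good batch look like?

Start from an expectation of 90–95% calcein-only cells and no more than about 5% Sytox-only in an actively growing batch. Those values come from limited work on M. tuberculosis H37Rv and need confirming in BCG, especially if yours clumps. Do not lower them in advance to allow for the envelope or fixative, because neither costs much signal in H37Rv.

1. Prepare a young reference culture, with unstained, single-stained and heat-killed controls.
2. Reconstitute one vial of calcein violet-AM in 25 µl DMSO just before use. Give each 100 µl of dilute bacteria 0.5 µl, plus Sytox to 0.2 µM, and keep them dark at 37°C for an hour.
3. Centrifuge for two minutes at about 2,900 × g. Take the pellet straight into buffered 4% formaldehyde for 30 minutes, and validate inactivation before using the shared instrument.
4. Collect calcein at 450/50 with 405 nm excitation and Sytox at 530/40 with 488 nm. Check spillover using the single stains.
5. Enclose over 95% of unstained events as double-negative, and take your calcein threshold from them.
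6. Stretch the live polygon along the Sytox axis until it holds the full live cluster of the dual-stained young culture. This step matters most, because ordinary quadrants can count background Sytox as damage.
7. Outline dual-stained, heat-killed bacteria as dead, and label the remaining upper area double-positive. Confirm that blends containing 0, 25, 50, 75 and 100% killed cells give matching readings.

If a batch scores 60–70% with these gates, look at its harvest date. Ageing H37Rv reaches that range in roughly a week and a half, mainly by becoming double-positive while colony counts stay high. Your waiting batches may do likewise, so compare batches of equal age and plate them before calling the missing fraction dead.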